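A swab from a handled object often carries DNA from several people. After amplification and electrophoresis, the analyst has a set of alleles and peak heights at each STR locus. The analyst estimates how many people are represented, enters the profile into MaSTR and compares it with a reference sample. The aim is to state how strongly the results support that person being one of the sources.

The appropriate statistic is the Overall likelihood ratio. For N unrelated unknown contributors,

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l),

where LR(i,l) assigns the person to position i at locus l. Any position is allowed, but it must hold across the profile. Identify this output by its formula in your software version, because it has been labelled "sub-sub-source".

The more familiar label, "sub-source", has been attached to the Simple LR, which multiplies locus results regardless of position. The choice matters little for a clear major donor, but the Simple LR can be orders of magnitude larger for minor or equal donors. Most seriously, when N is one too high, it can be expected to exceed 1 for non-contributors, whose Overall LRs generally remain below or close to 1.

Choosing a low N is no remedy, since undercounting often excludes real donors. Run every plausible count, repeat runs to confirm roughly tenfold agreement, and report conclusions that differ.

The evidence on overcounting is narrow and does not cover relatives or other programs. Laboratories should record both statistics for donors and non-donors in known mixtures, using the true count and one on either side.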